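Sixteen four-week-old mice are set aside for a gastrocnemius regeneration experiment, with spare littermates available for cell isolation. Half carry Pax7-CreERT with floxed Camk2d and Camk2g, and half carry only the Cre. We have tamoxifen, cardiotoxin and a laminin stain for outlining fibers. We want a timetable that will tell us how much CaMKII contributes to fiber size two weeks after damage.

Start with the protein in one satellite cell. If it holds P₀ at deletion and synthesis stops, then after time t and n divisions, roughly

P = P₀ × 2^(−t/h) × 2^(−n),

where h is the half-life. Quiescence keeps n near zero, leaving only decay. CaMKII can apparently persist for three months, although that evidence is preliminary and worth checking in freshly isolated cells. Waiting a fortnight therefore cannot be trusted to shrink P. Existing fibers also retain intact genes, so a single injury favors finding no effect.

The term we can control is n. Five divisions would leave about 3%, and injury forces division. Because that dilution happens during the first repair, the measurement must follow a second.

The timetable follows for both genotypes. Give six daily tamoxifen doses, then weekly doses until week 8, and inject cardiotoxin. At week 16, test the predicted depletion by blotting myoblasts from identically treated littermates. If CaMKII is gone from the knockouts, reinjure the same gastrocnemius and measure whole sections at week 18. Fibers now carry the deletion too, so any deficit cannot be assigned specifically to stem cells.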